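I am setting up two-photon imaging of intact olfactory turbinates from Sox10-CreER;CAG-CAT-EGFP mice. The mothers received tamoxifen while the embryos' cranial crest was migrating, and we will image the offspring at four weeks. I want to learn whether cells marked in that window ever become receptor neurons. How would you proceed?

A cell glows only if its reporter recombined and is still expressed, so darkness alone cannot exclude ancestry. Under Wnt1-Cre or P0-Cre, your reporter can skip postnatal receptor neurons beside fluorescent neighbours, while P0-Cre with ROSA26-lacZ labels some of them.

Give your driver a parallel ROSA26-lacZ cross and immunostain sections. Before believing either reporter's negatives, confirm recombination using a ubiquitous CreER induced on your schedule, and confirm four-week neuronal expression using germline Cre. Laboratories disagree about this blind spot, so let those controls decide whether it affects you.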